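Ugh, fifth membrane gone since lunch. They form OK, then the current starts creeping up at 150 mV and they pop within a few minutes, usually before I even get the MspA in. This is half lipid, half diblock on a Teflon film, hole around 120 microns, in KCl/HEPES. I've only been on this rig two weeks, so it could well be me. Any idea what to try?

That creep sounds like voltage opening defects in a marginal membrane, most likely from a poor oil seal. Try these in order:

- Rinse the film with water, ethanol and pentane, and dry it fully. Apply 1 to 2 µL of fresh 1% hexadecane in pentane per side and wait ten minutes.
- Let the monolayers dry for ten minutes, fold slowly, then rest at 0 mV for five. Insert MspA at 50 to 100 mV, since its detergent also weakens membranes.
- If the creep persists, remake the blend and try a new film, ideally 50 to 80 µm.

The quickest check is one pure lipid membrane. If that also pops, suspect the hole or detergent residue. If it holds, suspect the blend or its pretreatment, and fall back to 25% polymer. If your diblock is PBD-PEO, keep silicone oil out of the pretreatment, since it can make those blends leak even when pure DPhPC seals.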